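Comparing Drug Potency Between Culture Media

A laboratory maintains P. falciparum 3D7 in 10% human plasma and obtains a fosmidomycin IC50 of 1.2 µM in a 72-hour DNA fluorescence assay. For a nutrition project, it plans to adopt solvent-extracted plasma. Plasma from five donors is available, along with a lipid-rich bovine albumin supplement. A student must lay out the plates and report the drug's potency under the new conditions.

Because fosmidomycin barely binds plasma proteins, centering the plates on 1.2 µM seems reasonable. Plasma, however, protects by another route. The parasite phosphorylates external prenols and uses them to prenylate proteins when its own synthesis is inhibited. A 10% supplement provides enough that delipidation lowers the IC50 roughly threefold.

The student should therefore center the delipidated series on 0.4 µM, using twofold steps from 0.025 to 6.4 µM and extending them if either plateau is missing. Each donor supplies both a whole and an extracted portion, since donor differences can hide the shift. The extracted portion is dialyzed, and its medium receives 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These support growth without replacing prenols. Both portions are assayed together, and the whole-to-delipidated IC50 ratios are averaged on a log scale.

Neither extracted plasma nor the albumin supplement reveals potency in the absence of salvage. Some protection survives extraction, and lipid-rich albumin contains geranylgeraniol. That compound is the probable, though unproven, protective factor. The threefold figure is also provisional, and the paired ratios test it locally.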